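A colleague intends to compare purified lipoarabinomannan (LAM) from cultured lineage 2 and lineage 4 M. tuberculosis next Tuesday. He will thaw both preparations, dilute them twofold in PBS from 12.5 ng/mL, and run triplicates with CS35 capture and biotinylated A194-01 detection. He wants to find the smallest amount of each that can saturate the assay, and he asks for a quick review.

Thawing and diluting is routine, but in either lineage it takes about 8 to 10 times more LAM to saturate than it would after deacylation. He should expose part of each preparation to 0.25 N NaOH, provisionally for two hours at 37 °C, then neutralize, desalt and match it to mock-treated material by recovered carbohydrate. He should keep the capture format, as treatment sharply weakens CS35 signal on directly coated plastic.

Should no shift appear, he needs to verify recovery and check ester removal by HSQC NMR. Otherwise, he should adopt the treated preparations.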